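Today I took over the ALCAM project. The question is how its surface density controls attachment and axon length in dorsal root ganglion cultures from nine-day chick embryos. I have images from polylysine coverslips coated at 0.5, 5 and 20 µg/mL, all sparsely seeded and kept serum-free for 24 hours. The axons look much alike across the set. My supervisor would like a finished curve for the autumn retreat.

What would these neurons do without any ALCAM? They might grow just as far, since cells apparently shed enough protein to make glass hospitable even under these conditions. I therefore can't call ALCAM inactive, and dropping polylysine won't give me a blank. Other groups' findings vary, so I'll check bare glass myself, with laminin alongside.

Above all, I need a background that supports nothing. I'll order hexagonal patterns of 5 nm gold dots at 30, 55, 70, 85 and 140 nm, confirm them by electron microscopy, and seal the gaps with polyethylene glycol (PEG) silane. By 1.155 × 10⁶/d², with d in nanometers, that covers roughly 1,300 to 60 molecules/µm² if each dot holds one.

Nickel-loaded thiol-nitrilotriacetic acid will orient the ectodomain through its membrane-proximal His tag. I'll bind it at 1 µg/mL in PBS overnight at 4°C, then wash five times, 15 minutes apiece.

I'll believe the curves only if PEG alone is cell-free and staining, cells and axons respect the pattern's border. Attachment and length get separate plots, because one might decline gradually while the other holds until a threshold.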